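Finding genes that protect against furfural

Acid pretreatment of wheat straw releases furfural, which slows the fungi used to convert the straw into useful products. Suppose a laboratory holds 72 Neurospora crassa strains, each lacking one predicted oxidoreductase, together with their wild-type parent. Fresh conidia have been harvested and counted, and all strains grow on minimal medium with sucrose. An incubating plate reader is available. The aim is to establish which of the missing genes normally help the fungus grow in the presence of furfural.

Test every strain both on agar and in liquid before discarding any. A deletion can be clearly sensitive on agar while matching wild type in a microplate, so following up only optical density hits can lose real genes. The cause is unknown, although early absorbance may reflect germination and initial biomass more than sustained hyphal extension.

1. Calibrate each format with wild type at 0, 15, 30 and 60 mM furfural. Use two million conidia per milliliter in liquid. Retain a moderate and a strong dose, since a defect may appear at only one.

2. Hold the carbon source constant, because it affects tolerance. Plan to recheck hits on the intended substrate.

3. Spot equal inocula on treated and untreated agar, with three independent replicates and concurrent wild type. Measure radii over several days. Even wild type can stall for nearly two days at 60 mM, so record the delay and fit the extension rate only after growth begins.

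4. Calculate S = (mutant treated rate / mutant untreated rate) / (wild-type treated rate / wild-type untreated rate). Values below one indicate sensitivity beyond any general growth defect.

5. In parallel, read microplates every 15 minutes for about 20 hours, subtracting matched blanks and starting absorbance. Lag delay is treated minus untreated time to detectable growth. Inhibition is 1 − treated/untreated endpoint absorbance. Avoid area under the curve, which blends the two.

6. Set cutoffs from variation among wild-type replicates. Keep every strain that is reproducibly sensitive on any measure in either format.

7. Complement each hit in the format that revealed it. Count germinated conidia at four and six hours to identify early effects, and test whether constitutive expression improves tolerance.

Evidence for the discrepancy is limited. How often liquid screens miss hits is unknown, and agar may miss some too. With another fungus or inhibitor, compare formats before relying on one.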